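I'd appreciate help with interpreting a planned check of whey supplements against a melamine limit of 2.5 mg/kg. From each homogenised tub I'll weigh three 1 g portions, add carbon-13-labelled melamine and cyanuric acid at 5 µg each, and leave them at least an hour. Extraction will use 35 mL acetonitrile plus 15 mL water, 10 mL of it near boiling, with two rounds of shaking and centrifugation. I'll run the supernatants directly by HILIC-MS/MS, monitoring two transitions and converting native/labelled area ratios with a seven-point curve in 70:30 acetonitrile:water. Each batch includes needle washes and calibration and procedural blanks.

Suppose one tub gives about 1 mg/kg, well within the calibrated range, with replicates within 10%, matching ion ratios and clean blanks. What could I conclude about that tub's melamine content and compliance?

Let's follow one portion through. At 1 mg/kg we have 1 µg of melamine beside 5 µg of label in about 50 mL, or roughly 20 and 100 ng/mL. Whey could retain some melamine or suppress its ionisation, which would matter if we compared raw areas with solvent standards. But we use ratios, and carbon-13 melamine extracts, coelutes and ionises like the native compound, so those losses cancel.

What could escape that correction is native melamine that never mixes with the spike, perhaps trapped in powder or as poorly soluble melamine cyanurate. For a true 2.5 mg/kg to read as 1, we would have to miss 60% of it relative to the label. With hot water, repeated shaking and only micrograms in 50 mL, that is unlikely. The matching ion ratios and clean blanks also argue against interference or carryover, which would usually inflate the result anyway.

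We can therefore conclude that this tub contains about 1 mg/kg melamine and complies with the 2.5 mg/kg limit. Even a generous, rough uncertainty of 30% takes us only to 1.3 mg/kg, and the solvent calibration is appropriate.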